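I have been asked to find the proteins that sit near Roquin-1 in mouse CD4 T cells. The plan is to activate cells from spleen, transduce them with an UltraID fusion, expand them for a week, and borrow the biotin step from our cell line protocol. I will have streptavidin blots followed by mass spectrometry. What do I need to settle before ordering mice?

These are expanded primary T cells, and the protocol was written for a cell line. In their human counterparts, 50 µM biotin for 10 minutes gives no clear UltraID labeling, whereas 500 µM for 16 hours works with ZFP36L1. The cells' carboxylases might take up the supply, but scarce ligase or slow uptake could also explain it. Neither mouse cells nor my bait is an established case, so I need a pilot.

I'll confirm expression, then try 50 and 500 µM for 10 minutes, 2 hours and 16 hours at 37°C, matching solvent and activation state at harvest. My streptavidin blot needs UltraID-GFP, solvent-only transduced cells, untransduced cells, and a cell line given the same construct and the standard pulse. If nothing labels, I'll check expression, construct and detection. The blot can pick a condition, though it can't identify the cause.

I'll budget for 500 µM overnight, and scale up with the lowest dose and shortest time that clearly beats both negative controls without reducing viability.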